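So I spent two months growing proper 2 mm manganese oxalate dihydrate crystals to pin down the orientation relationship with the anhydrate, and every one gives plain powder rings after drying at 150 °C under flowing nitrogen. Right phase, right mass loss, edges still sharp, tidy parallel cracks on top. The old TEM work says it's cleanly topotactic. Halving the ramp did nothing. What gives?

My best bet is crystal size. A thin TEM flake in vacuum loses water almost immediately, whereas a 2 mm crystal dehydrates in its own trapped vapour, which can let the product recrystallise and lose its orientation. Halving the ramp barely changes that. Sharp edges only show that the shape survived, and the cracks may reflect just an oriented skin.

Before using another crystal, split a dried one and run diffraction on a surface chip and a core chip separately. In order of likelihood:

- Arcs or spots from the surface and rings from the core point to size. Cleave or cut a fresh crystal into pieces 20 to 50 µm thick, which also gives you many attempts from one specimen.
- Rings from both suggest the drying conditions, although a very thin skin could be missed. This salt is sensitive to water vapour pressure, and very dry conditions can give a poorly ordered product that crystallises later. Hold thin pieces at the lowest temperature giving steady mass loss, starting around 80 to 100 °C, and compare vacuum, dry nitrogen and slightly humid nitrogen. Stop near 20.1% loss.
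- If thin pieces fail in every atmosphere, you may have a different starting polymorph from the TEM authors. The dihydrate has monoclinic and orthorhombic forms, so compare your unit cell with theirs when you index the first fragment.

For the relationship itself, index a fragment on a single crystal diffractometer and dehydrate it in place with a heated nitrogen stream. Wedge it in an open capillary, since oil or glue can trap water. Collect at about half conversion, so both lattices appear in the same frames, and inspect the images directly because automatic indexing can miss broad arcs.

If that still gives rings, use electron diffraction on crushed dihydrate. Load it cold and record the parent at low dose, then let the same flake dehydrate. Keep your remaining large crystals hydrated until the method works.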